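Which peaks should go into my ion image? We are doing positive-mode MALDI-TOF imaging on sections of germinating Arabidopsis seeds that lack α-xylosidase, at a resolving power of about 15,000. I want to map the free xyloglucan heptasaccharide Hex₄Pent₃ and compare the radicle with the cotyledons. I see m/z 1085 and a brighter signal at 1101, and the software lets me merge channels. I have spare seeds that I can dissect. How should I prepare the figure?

Keep the channels apart until you have identified 1101 in extracts. Merging assumes that it is the potassium adduct, at 1101.312, but the sodium adduct of an oxidized form lies at 1101.333. Splitting those takes resolving power above 50,000. Oxidation can be substantial in seeds like yours, so a merged image could show two compounds under one name.

1. Dissect radicles and cotyledons and extract them separately, without glycanase, bringing each to 70% ethanol. Spin, dry the supernatants and dissolve them in water. Include an unmodified standard to reveal oxidation during preparation.

2. Use LC with high-resolution negative electrospray, where [M−H]⁻ ions carry no metal. A size-exclusion column run in 50 mM ammonium formate with 0.1% formic acid is suitable.

3. Pull traces for each expected ion and the mass 15.995 Da above it. Yours are 1061.341 and 1077.336, plus 1223.394 and 1239.389 with another hexose. Leaving out the heavier masses could hide much of the accumulation.

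4. Acquire MS/MS on 1077. A product at 941 means that the normal 120 Da cross-ring loss has become 136 Da, locating the oxygen on the reducing-end residue. Fragments at 131, 149 and 293 support xylosyl side chains, and 647 and 353 come from the backbone. Poor fragmentation leaves the identity provisional.

5. Integrate the forms individually against a reference peak. Sucrose will do only if it is comparable between your tissues. Negative mode may favour the oxidized form, so mole fractions need standards.

6. Spot the extracts for MALDI with extra sodium. Potassium adducts should weaken relative to 1085, but some weakening does not rule out oxidized sugar underneath.

Extracts cannot settle what is in each pixel. Caption 1085 as the putative sodium adduct, and explain that the 1101 image may represent the oxidized sodium adduct, the unmodified potassium adduct or both.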